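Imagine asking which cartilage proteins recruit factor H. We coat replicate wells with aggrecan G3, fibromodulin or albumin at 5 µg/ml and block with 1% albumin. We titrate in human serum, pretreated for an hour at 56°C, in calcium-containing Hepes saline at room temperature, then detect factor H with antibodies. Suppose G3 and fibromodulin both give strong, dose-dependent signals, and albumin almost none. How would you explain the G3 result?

We would first read this as surface-bound G3 recruiting factor H from serum. The signal rises with the amount of serum, fibromodulin behaves as expected for a known factor H ligand, and the nearly blank albumin wells argue against general sticking to the plastic or blocker.

Because our source is serum, we should consider another route. If G3 activated complement, C3b could become covalently attached to the well, and factor H would then bind that C3b. This would also be dose-dependent and could spare albumin, so the albumin control alone would not exclude it. Fibromodulin can itself activate complement, so it would not settle the matter either.

For that explanation to work, however, our serum must be able to assemble a C3 convertase. An hour at 56°C is twice the usual heat-inactivation treatment. It destroys the activity of C1 and C2, disabling the classical route and, through C2, the lectin route, and it inactivates factor B, disabling the alternative route. The calcium in our buffer cannot restore those proteins. Any C3b generated in solution as the serum warmed would have lost its reactive thioester within a fraction of a second, long before it reached a well. We therefore have no credible source of the deposited C3b needed to produce a strong signal. Factor H, by contrast, tolerates this heating well and remains available to bind.

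The first reading holds: immobilised aggrecan G3 captures factor H from serum independently of complement activation, as fibromodulin does. Direct binding is the simplest explanation, and we could use purified factor H if we later wanted to define the contact or measure its affinity. For our present question, we can count G3 among the cartilage proteins that recruit factor H, which may help to restrain complement on surfaces where G3 is exposed.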